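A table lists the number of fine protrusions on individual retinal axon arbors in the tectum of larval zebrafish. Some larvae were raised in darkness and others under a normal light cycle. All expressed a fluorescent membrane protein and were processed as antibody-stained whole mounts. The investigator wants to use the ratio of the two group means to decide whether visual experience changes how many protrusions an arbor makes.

Let a living arbor have L visible protrusions, of which a fraction r survives processing. The recorded count is F = rL. For dark-reared and normal larvae, it follows that

F(dark)/F(normal) = [r(dark)/r(normal)] × [L(dark)/L(normal)].

The table gives the biological ratio only if retention is equal. If r approaches zero, almost nothing remains to compare, and sharper optics cannot help.

Good overall morphology does not establish r. Adult fruit fly s-LNv arbors retain their outline after fixation yet lose their numerous bouton filopodia. That does not establish a loss in fish, so r has to be measured. Image an arbor alive, fix it, image it again and compute r = F/L, in both rearing groups.

Since this requires L anyway, the direct solution is to count without fixing. Flies call for freshly dissected brains, whereas transparent larvae can be immobilised intact. Take rapid, dim stacks of native fluorescence and score them blind, treating each larva as one replicate.

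Finally, L itself may depend on temperature and the membrane reporter, so keep temperature, construct and copy number equal.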